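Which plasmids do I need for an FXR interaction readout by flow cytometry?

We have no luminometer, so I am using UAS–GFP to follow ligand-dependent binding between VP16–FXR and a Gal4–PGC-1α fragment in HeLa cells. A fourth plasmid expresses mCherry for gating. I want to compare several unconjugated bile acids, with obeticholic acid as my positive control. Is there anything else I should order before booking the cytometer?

None of your four plasmids encodes RXR, the dimer partner of FXR. It is easy to omit because Gal4 does the DNA binding, yet without it PGC-1α recruitment in HeLa can be invisible even with your positive control. A cytometer depends on the same interaction as a luminometer, so expect the same risk.

Order an RXRα expression plasmid with no Gal4 or VP16 attached. Begin with about the same mass as your FXR plasmid, bracket that amount, and include a zero, topping up with empty vector. Give each mix vehicle, obeticholic acid or the weaker chenodeoxycholic acid one day after transfection, and analyze the following day.

Within the mCherry gate, divide GFP/mCherry for treated cells by the corresponding vehicle value. Look at the untreated fluorescence too, since RXR might move it. Keep the smallest dose that works consistently, and confirm that induction disappears when empty VP16 replaces VP16–FXR with RXR still present.

This advice comes from limited luciferase evidence, so your zero-RXR samples will tell you how well it transfers.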